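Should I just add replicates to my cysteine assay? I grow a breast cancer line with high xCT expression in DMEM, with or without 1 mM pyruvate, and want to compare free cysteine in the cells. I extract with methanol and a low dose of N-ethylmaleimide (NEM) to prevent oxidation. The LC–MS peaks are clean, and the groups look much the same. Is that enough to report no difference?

No, and replicates will not help. Pyruvate stores cysteine in a reversible adduct, 2MTDC, which even low-dose NEM empties during extraction. You are measuring free and bound together.

Harvest new wells in plain 80% methanol after two cold saline rinses, and normalise to cell volume. Use HILIC to measure 1DC and 3GC ([M+H]⁺ 194.0482), the stable products of cysteine reacting with triose phosphates in your cells. For standards, incubate 2.5 mM labelled cysteine with 1 mM of each triose phosphate separately for an hour at 37°C, then quench with ten volumes of your NEM solvent. Spike equally, verify retention and fragments, and compare analyte-to-standard ratios. Read 2MTDC ([M−H]⁻ 190.0180) in unspiked extract.

If pyruvate lowers the conjugates and raises 2MTDC without lowering Cys–NEM, that points to sequestration, as long as triose phosphates and conjugate export have not moved. You get only a relative, time-accumulated signal. The supporting evidence is slim, so test that yours increases across 50–800 µM cystine and decreases with 0.5 µM erastin.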